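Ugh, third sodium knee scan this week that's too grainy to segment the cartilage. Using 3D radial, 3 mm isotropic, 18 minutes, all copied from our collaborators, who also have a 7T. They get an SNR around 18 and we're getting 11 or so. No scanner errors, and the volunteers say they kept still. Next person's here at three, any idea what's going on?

My first suspect is the coil or its calibration, since neither comes with a copied protocol. Different knee coils alone could explain 11 versus 18, but a wrong transmit voltage is something you can fix by three.

Put in a saline phantom that loads like a knee, check tune and match if adjustable, and confirm that every receive channel gives signal. Center on the sodium frequency and sweep the transmit voltage with a simple FID, using a TR of at least 250 ms. Find the 180 degree null and halve that voltage for 90. Repeat on the volunteer after shimming, with the joint line centered in the coil.

Next, compare your actual scan headers with theirs. Cartilage loses much of its signal with a T2* of around 1 ms, so TE should be about 0.5 ms or less, and a pulse stretched for SAR can lengthen it. Check readout duration and whether both sites use density adapted radial, too.

Processing could also explain the whole gap. A Hamming filter raises SNR substantially, while sum of squares combination raises the background. Ask them to run one of your raw datasets through their reconstruction and SNR measurement. If they get 18, this week's scans are probably salvageable.

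Finally, take a minute of noise with the transmitter off. Spikes, or a floor that drops when you unplug room equipment, point to interference. Your lights may be quiet at the sodium frequency, but to check, cut them at the breaker if facilities allows, since the wall switch can leave their drivers powered.

If nothing turns up by three, scan at 3.6 mm with the same readout duration and scan time. That gives about 1.7 times the voxel volume and should put you near 18, with more partial volume. Keep a 3 mm run too if you need to pool with their data, and save the raw files.

Either way, add a proton DESS or similar scan, ideally without moving the knee, and segment on that. Cartilage is only about one sodium voxel thick, so registered proton masks work better even at their SNR.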